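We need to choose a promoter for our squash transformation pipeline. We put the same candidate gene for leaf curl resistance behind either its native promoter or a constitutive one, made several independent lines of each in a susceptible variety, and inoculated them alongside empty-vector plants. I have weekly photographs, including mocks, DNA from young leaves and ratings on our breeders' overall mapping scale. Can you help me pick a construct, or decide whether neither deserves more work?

Establish what each construct does before ranking them. A transferred gene can lower virus tenfold or more and relieve one symptom while leaving another nearly intact. An overall rating follows the stubborn symptom, so both constructs could look useless even if one works well.

Have the photographs coded, then rate yellowing, curling and other obvious symptoms individually from 1 (absent) to 5 (severe throughout), using each line's mocks. Keep the ratings separate at every date. Test each against empty-vector plants with Mann–Whitney tests and a multiple-comparison correction. From qPCR, calculate control load divided by line load.

Keep any construct whose independent lines reproducibly reduce virus and at least one symptom, even if they look much worse than the resistant parent. Then favor the promoter with the larger, more lasting reductions across lines, noting the symptoms it leaves.

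This pattern has little evidence beyond one system, so check which symptom follows load in squash and nominate it before repeating, without Agrobacterium. Check splice isoform and protein before dropping an apparently inactive construct.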